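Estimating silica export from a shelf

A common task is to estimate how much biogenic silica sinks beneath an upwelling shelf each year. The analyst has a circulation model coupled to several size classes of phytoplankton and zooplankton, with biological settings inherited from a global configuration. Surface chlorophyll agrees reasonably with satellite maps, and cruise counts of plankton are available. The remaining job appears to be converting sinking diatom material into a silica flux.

First give each grazer a feeding threshold that increases with its volume: T = 0.012·V^0.27 mmol C/m³, with V in µm³. Silica export depends on diatom production, and a low-prey refuge shared by all grazers can leave diatoms the scarcest group while chlorophyll remains believable. Such a refuge probably overprotects the tiny cells that already compete best for nutrients. Adjusting sinking speed to recover the flux would only conceal the error.

For each grazer, sum preference-weighted prey biomass to obtain F, and take X = max(F − T, 0). Specific ingestion, divided among the prey, is gmax·X/(X + k)·(1 − exp(−ΛX)). Here gmax is the maximum rate, k is the half-saturation constant and Λ is 1 m³/mmol C.

Rerun with a coefficient of 0.025, and with a shared threshold as a control. Choose the coefficient using observed cross-shelf group biomass, seasonal succession and the zooplankton-to-phytoplankton carbon ratio. Only then calculate export.

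Report the flux under both coefficients, because the scaling lacks experimental confirmation. Check also whether the largest diatoms persist, since their loss could bias export.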